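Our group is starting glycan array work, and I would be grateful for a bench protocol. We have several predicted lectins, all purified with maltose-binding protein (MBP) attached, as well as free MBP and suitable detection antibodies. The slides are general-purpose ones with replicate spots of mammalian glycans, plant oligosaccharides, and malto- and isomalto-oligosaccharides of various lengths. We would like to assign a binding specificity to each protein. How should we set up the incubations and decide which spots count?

Signals on these slides can come from MBP as well as the lectin, and MBP grips maltotriose and longer maltodextrins more tightly than it does maltose. Consequently, adding 10 mM maltose, some 10,000 times its Kd, can clear most tag signals yet leave a convincing false specificity. Dense spots and antibody clustering probably contribute.

Use maltotriose as your competitor. Apparent affinity at one site falls by a factor of 1 + [competitor]/Kd, and its Kd of roughly 0.16 µM makes it about sixfold more effective than maltose.

1. Make the binding buffer from PBS at pH 7.4, 0.1% BSA and **10 mM maltotriose**, plus any metal ions required. TBS is a reasonable alternative if those ions precipitate with phosphate.
2. Let each fusion stand in it for 15 minutes before application to the slide. Precomplexing with antibodies can boost weak signals. If the antibodies go on separately, give them maltotriose as well.
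3. Keep **1 mM maltotriose in all three washes**, the first two with 0.01% Tween-20 and the last without. Spin dry and scan.
4. Alongside, run free MBP with and without maltotriose, at the same molarity and with identical detection. Maltodextrin spots should show only when competitor is absent. Look hardest at the long chains, and make sure any anti-MBP antibody recognizes the ligand-bound protein.
5. Should tag binding remain, use less protein or more maltotriose in the washes.
6. Assign a glycan to a lectin only if every replicate is positive and the blocked MBP control is negative.

Support for this recipe is limited and qualitative. The washes are less settled than the binding step, and TBS and separate antibody incubations are untested, so let step 4 confirm your conditions.

Finally, maltotriose can inhibit lectins that recognize glucose or α-glucans. To investigate that specificity, switch tags or cleave off MBP, allowing for considerable losses if cleavage is incomplete.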